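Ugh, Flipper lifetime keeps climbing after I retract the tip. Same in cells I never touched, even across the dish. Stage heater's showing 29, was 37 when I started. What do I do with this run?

Treat this run as lost for tension measurements and repeat it. Cooling tightens lipid packing and lengthens Flipper lifetime, so an eight-degree drop readily explains a rise across the dish.

Keep any early measurements taken while the temperature and untouched cells were still stable. Subtracting the untouched cells' drift from the rest is only good for a rough look, because cooling also changes cell mechanics.

Check the heater's setpoint, power, sensor contact and any open enclosure panels. Then use a fresh dish, allow 20 to 30 minutes at 37 with the probe immersed, and measure the medium itself. Start once untouched cells read flat for five to ten minutes. If the heater won't hold, work at stable room temperature with its own controls.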